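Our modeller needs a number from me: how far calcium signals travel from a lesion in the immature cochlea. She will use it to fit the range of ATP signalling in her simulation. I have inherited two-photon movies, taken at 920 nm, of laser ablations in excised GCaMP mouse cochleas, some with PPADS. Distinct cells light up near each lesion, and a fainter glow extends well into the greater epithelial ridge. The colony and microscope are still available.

The distance depends on whether that outer glow is calcium. Damaged cochlear epithelium can brighten without indicator, for about a minute, and PPADS reduces that too. Neither timing nor the drug movies can validate the edge, and measuring to it could build an inflated range into the model.

My priority is therefore to ablate several indicator-negative littermates at the original age, turn, depth, power, gain and lesion size. One blank movie would prove little, because the effect comes and goes. Its size relative to GCaMP is not established, so I need our own measurement.

Next I will stain for GFP to learn which cells express the sensor. On standard-deviation projections, I will outline those cells separately from hazy patches, using non-expressing neighbours for comparison if expression is mosaic.

After subtracting background from a quiet region, I will take F₀ from the 30 seconds before ablation and calculate ΔF = F − F₀ and ΔF/F₀. A response must exceed baseline by three standard deviations and then fall. At each distance I will compare genotypes in ΔF too, since dim baselines inflate ratios.

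For the haze, I will count pixels above a fixed threshold suited to our noise, subtract the preceding 30-second running mean, and integrate positive deflections. I will omit the deflection immediately after ablation and cover that period with regional traces.

If she wants a PPADS value, I need paired lesions at fresh sites within each cochlea, in both genotypes, plus drug-free pairs for order. The reduction with GCaMP must exceed the reduction without it.

I will then send her the distance to the farthest responses that follow expressing cells' outlines and clearly exceed negative tissue. I will inspect those cells individually, since staggered real transients can average into something resembling the haze. Until then, all I have is the spread of a fluorescence increase.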